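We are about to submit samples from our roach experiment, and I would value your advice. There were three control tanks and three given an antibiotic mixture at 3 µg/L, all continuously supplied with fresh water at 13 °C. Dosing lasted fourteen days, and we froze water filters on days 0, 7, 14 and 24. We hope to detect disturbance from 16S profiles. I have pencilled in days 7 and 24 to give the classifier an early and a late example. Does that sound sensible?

Those two dates could both miss the signal. Low-dose water may not diverge clearly until two weeks in, and can look normal a week after dosing stops, even with fish skin still altered. Calling them positive would probably teach tank identity.

Sequence day 14 first, add day 0, and use day 24 to test fading. Label controls and baselines undisturbed. Give treated day 24 water a provisional “no detectable disturbance”, keeping its exposure history separately.

Then check each date using Bray–Curtis distances at equal depth and PERMANOVA against same-day controls. Assign “disturbed” only where treated-to-control distances clearly exceed control-to-control and baseline distances, and leave out doubtful sets. With three tanks per group, whole-tank permutations cannot give p below 0.1, and chance R² averages 0.2, so look closely at the distances themselves.

Treat these six as training tanks, and test on a fresh run whether scores rise and then fall. The timings are tentative, and so few tanks could hide a residual shift. Assessing the roach themselves requires sampling the fish.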